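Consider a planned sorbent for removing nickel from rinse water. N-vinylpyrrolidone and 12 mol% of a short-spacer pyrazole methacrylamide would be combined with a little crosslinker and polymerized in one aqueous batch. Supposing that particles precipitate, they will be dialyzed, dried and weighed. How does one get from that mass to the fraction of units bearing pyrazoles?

Dry mass counts only incorporated monomers. With N-vinylcaprolactam in aqueous batches, these methacrylamides reach roughly double their feed, sometimes excluding their partner entirely. Whether vinylpyrrolidone behaves likewise is unsettled, but if so, feed would understate your loading.

Record proton NMR in CDCl₃ with s moles of benzyl benzoate. Each isolated integral I scales with moles times proton count H, so comonomer moles are n = s(I/H)/(I_benzoate/H_benzoate).

Subtracting their mass from sample mass m, neglecting crosslinker, leaves v = (m − nM)/111.1 moles of vinylpyrrolidone, where M is comonomer molar mass. Report n/(n + v) as the fraction.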